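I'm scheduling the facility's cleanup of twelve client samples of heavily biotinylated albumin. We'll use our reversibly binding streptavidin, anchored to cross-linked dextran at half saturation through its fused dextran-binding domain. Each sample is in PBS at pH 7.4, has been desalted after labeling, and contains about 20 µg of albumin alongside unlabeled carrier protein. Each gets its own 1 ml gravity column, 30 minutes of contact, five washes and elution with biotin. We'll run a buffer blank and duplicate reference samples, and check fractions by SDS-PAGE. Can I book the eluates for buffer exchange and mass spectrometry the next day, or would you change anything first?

Does anything about these samples push the resin beyond its ordinary job? They are in neutral PBS and have been desalted, so neither the buffer nor leftover label should interfere with capture. Their many biotins favor retention during washing. Multiple contacts might broaden the elution, but with a reversibly binding streptavidin, free biotin can replace those contacts one at a time and keep them from re-forming.

That leaves capacity, since running at half saturation gives up about half the possible sites. The small load settles this. Each column receives only about 0.3 nmol of labeled albumin, and a whole milliliter of even modestly loaded resin should offer several nanomoles of sites. Carrier protein has no biotin and should wash through, while the unoccupied dextran helps recapture any streptavidin that comes loose.

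I would make the next-day booking and run all twelve as planned, with the blank and references alongside. Put a known share of the input on your gel so that you can read recovery before submitting the eluates.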